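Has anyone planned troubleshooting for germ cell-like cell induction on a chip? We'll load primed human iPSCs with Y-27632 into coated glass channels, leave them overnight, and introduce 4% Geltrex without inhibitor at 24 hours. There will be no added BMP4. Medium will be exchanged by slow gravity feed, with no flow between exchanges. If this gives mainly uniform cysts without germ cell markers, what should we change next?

Best answer. Shear is the favourite suspect on a chip, but your cells will spend nearly all their time in still medium. I'd examine the loading sequence, which builds in a long hold before the cells meet their differentiation conditions. A pause introduced for handling is still part of a cell's history, and can alter what it becomes when the instruction finally arrives.

In your channels, the hold is overnight attachment and the instruction is Geltrex. On ordinary plates, that sequence produces epiblast-like or amniotic cysts lacking germ cell-like cells, much as you describe. The same may well happen on a chip, in which case you could end up redesigning a sound device.

Try bringing the matrix forward. On plates, a 4% overlay about 2 hours after seeding gives irregular cysts containing amnion-like and germ cell-like cells. The basis of the timing effect hasn't been worked out, and its transfer to channels needs checking.

Load to about 30,000 cells per cm². Two hours later, gently introduce cold-mixed 4% Geltrex in mTeSR with 10 µM Y-27632, since the cells are still freshly dissociated. Drop the inhibitor 24 hours after loading and keep supplying fresh overlay daily. Give other channels their first overlay at 12 and 24 hours, and run a plate with a 2-hour overlay alongside. Score TFAP2C/SOX17/NANOG co-staining on day 3, as shape alone won't establish identity. If the wait is responsible, the earliest channels should contain positive clusters, as the plate should.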